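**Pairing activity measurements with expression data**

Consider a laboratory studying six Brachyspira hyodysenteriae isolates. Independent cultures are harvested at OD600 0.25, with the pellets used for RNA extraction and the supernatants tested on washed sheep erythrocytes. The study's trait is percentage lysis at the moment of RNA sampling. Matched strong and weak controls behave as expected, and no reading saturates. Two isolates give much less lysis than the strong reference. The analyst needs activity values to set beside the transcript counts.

A hasty call from one harvest can label an isolate weak when it would match the reference in denser culture. Classifying overall capacity therefore requires retesting near OD600 0.55. Here, however, the trait is lysis when the RNA was sampled, and later activity cannot alter that value. The single harvest suffices.

Calculate percentage lysis from the absorbances as 100 × (sample − broth)/(detergent − broth), using sterile broth and detergent controls. Pair each value with its transcript counts, and report the two isolates as having low activity at OD600 0.25.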